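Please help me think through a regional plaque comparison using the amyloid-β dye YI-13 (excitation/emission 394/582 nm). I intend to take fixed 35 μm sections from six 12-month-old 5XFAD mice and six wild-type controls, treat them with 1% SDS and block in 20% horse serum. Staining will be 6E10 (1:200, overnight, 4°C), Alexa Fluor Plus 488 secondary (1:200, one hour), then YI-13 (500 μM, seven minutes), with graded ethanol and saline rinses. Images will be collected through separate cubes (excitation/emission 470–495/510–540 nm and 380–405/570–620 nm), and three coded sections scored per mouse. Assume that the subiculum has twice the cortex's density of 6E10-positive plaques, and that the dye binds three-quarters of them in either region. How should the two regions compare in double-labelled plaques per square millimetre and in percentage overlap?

The density of double-labelled plaques is the density of 6E10-positive plaques multiplied by the fraction that bind the dye. If the cortex has D plaques per square millimetre, it will have 0.75D double-labelled ones, and the subiculum, with 2D, will have 1.5D. Percentage overlap divides by each region's own 6E10 count, so the density difference cancels.

The main thing that could distort this is Alexa 488 signal leaking into the dye channel, which would make every antibody-positive plaque look double-labelled and push overlap towards 100%. That would require appreciable excitation at 380–405 nm and appreciable emission at 570–620 nm. Alexa 488 is weak on both counts, so the two small fractions multiply to very little. Likewise, a dye with peaks at 394 and 582 nm should contribute little through the green cube. Your filters separate the labels well, and the wild-type sections will show the tissue background for setting thresholds.

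Average the three sections for each region within each mouse, and compare the regions as paired values across the six 5XFAD animals. Wild-type mice should have essentially no plaques, so they will have no meaningful overlap percentage.

The subiculum should have about twice as many double-labelled plaques per square millimetre as the cortex, while the share of 6E10-positive plaques that carry YI-13 should be about 75% in both regions.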